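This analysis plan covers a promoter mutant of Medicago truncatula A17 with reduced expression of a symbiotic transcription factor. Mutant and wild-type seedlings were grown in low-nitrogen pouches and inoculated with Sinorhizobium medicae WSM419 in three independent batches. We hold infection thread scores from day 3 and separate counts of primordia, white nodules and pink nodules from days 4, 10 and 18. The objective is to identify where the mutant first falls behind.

We will compare genotypes at each harvest using count models that account for batch and pouch, and report the earliest affected stage with effect sizes and confidence intervals. A weak allele can show an exaggerated early delay when its bacterial partner is suboptimal, as S. meliloti 1021 is on A17, and that calls for retesting with a highly compatible strain. These seedlings already received such a strain, WSM419. The existing time course will therefore be analyzed as collected, and the conclusion will be stated for WSM419 under our pouch conditions.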